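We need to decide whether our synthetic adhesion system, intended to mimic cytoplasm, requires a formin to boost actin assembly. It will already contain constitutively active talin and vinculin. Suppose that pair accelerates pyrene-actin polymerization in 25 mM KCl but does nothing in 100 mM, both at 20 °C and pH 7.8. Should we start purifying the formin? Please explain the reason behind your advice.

Ordinarily you would write the pair off, but changing only salt hides its activity: it strongly stimulates polymerization in 100 mM KCl at 37 °C and pH 7.0. Retest there, setting the pH warm, and retain your 25 mM condition as an activity control. Within each condition, compare maximum rates against actin alone and with each single protein.

Salt may screen electrostatic contacts or affect actin itself. Why activity returns is unknown, including whether warmth, pH or both matter. Postpone the formin until you have the warm result.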